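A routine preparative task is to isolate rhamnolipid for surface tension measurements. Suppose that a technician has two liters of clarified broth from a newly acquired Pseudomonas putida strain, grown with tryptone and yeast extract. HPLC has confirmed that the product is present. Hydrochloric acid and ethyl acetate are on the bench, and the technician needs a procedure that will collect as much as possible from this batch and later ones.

Settle the pH on small portions before committing the batch. Proteins and peptides probably form the interphase that can persist between broth and solvent and hold back product. Both strong acidity and insufficient acid enlarge it. Testing the spent broth will not expose this loss, because removal can be nearly complete even when recovery is poor. Extracting that broth again gains almost nothing.

Save a starting sample, then adjust triplicate 25 mL portions to pH 2, 3, 4 and 5. Shake each with 5 mL of ethyl acetate for 30 minutes at room temperature and roughly 250 rpm. After centrifuging, inspect the boundary and read both volumes, since some solvent dissolves in the broth. Use HPLC concentrations to calculate:

Recovery = (organic concentration × organic volume)/(starting concentration × starting volume).

Scale up at the pH that combines the highest recovery with the least interphase, retaining that layer until the product is accounted for.

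About pH 3 suits minimal medium, although the exact optimum is uncertain. In this peptide-rich broth, no pH may give a clean boundary, so grow later batches in minimal medium if possible.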